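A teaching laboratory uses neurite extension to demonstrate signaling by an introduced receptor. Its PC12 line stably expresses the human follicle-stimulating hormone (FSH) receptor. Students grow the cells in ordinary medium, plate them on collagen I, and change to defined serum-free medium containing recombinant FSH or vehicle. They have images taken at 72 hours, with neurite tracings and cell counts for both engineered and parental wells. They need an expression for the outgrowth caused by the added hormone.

Begin with what an image records. Neurite length per cell, L, is the starting length plus whatever has grown since. In a simple model with a steady growth rate,

L = L0 + t × [b + g(a + e)].

Here L0 is the starting length, t is time, b is growth independent of ligand, and g is the extra growth rate produced by ligand, with g(0) = 0. The added ligand concentration is a, and e is the concentration supplied by the cells.

Vehicle wells have a = 0, so subtraction gives

L(treated) − L(vehicle) = t × [g(a + e) − g(e)].

Everything turns on e. Because g levels off, a large e raises the baseline and shrinks the difference. This appears to happen when PC12 cells express D1, since they release its ligand, dopamine. Such lines are grown and plated with an antagonist, then washed and assayed under reserpine to deplete their dopamine.

The receptor here, however, responds to FSH. PC12 cells do not make this pituitary hormone, and their dopamine does not activate its receptor. Thus e = 0, and

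L(treated) − L(vehicle) = t × g(a).

That is exactly the quantity wanted. The ordinary culture was appropriate, and the existing images can be analyzed as follows.

1. Confirm that the cells look healthy and that all wells were traced with the same settings.
2. Divide total neurite length by cell count in each well.
3. Average the replicate wells for each condition.
4. Subtract the same line's vehicle mean from the mean at each FSH concentration on that plate.
5. Compare with the parental cells, where a lack of response to FSH ties the effect to the introduced receptor.
6. Plot the differences against concentration, showing the variation between independent platings.

Real growth need not be steady, so report the result as added length per cell at 72 hours.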